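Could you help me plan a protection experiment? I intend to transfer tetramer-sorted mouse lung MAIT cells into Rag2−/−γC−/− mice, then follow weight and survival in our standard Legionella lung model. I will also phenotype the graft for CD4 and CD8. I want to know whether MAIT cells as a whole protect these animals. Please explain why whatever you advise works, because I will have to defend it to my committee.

Transfer 10^5 cells intravenously. Give anti-CD4 and anti-CD8 intraperitoneally, 0.1 mg apiece, on day 2 and on day 5 or 6. Stop there, and infect at two weeks.

The reason to treat is well established. Conventional T cells expand from under 1% to almost a tenth of the graft by then, so sorting alone cannot assign protection to MAIT cells. The course makes them undetectable, barely changes eventual MAIT frequency, and leaves a graft containing CD4+, CD8+ and double-negative MAIT cells.

Why the first two subsets remain is unknown. Don't tell your committee that they resist killing, because percentages measured after expansion could hide a loss.

Beforehand, split a sort between treated and untreated hosts. At two weeks, compare tetramer-negative T cells and absolute subset counts, excluding antibody masking if a stain is missing. Include antibody-only hosts in the challenge, although the antibodies have no apparent effect on weight loss or survival in this model.

Once purity is confirmed, challenge the treated recipients and report all three subsets, with any shifts.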